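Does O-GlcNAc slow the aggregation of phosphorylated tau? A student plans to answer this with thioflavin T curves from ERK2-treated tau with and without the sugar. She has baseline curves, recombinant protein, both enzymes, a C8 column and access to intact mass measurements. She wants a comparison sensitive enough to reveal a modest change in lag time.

Any difference between curves comes from glycosylated molecules, so incomplete glycosylation weakens the contrast. C8 enriches those molecules, but not detectably after phosphorylation. Running ERK2 first therefore trades enrichment for only about 1.4-fold more sugar transfer, while running it last barely changes total phosphate.

It follows that she should glycosylate, fractionate and keep fractions with high sugar counts, calculated as mass gain/203 Da. She should reglycosylate and refractionate the remainder, then phosphorylate the combined, desalted rich pools beside the control. Checking phosphate counts before aggregation confirms that the samples are comparable.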